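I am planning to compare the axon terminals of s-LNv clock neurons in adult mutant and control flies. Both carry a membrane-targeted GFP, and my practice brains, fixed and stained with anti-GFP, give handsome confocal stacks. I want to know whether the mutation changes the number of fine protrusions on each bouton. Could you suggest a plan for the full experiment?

Living s-LNv boutons carry many thin filopodia that vanish on fixation, even when the arbor looks intact. Your stained brains could therefore hide a real difference, so count in unfixed ones. Dissect each brain in physiological saline, settle it on poly-lysine-coated glass with its posterior surface facing the objective, and image native GFP, aiming to finish within about 15 minutes. Alternate genotypes within one circadian window. Match reporter, copy number and temperature, since membrane reporters and temperature may themselves affect remodelling. Score filopodia per bouton blind, with each brain as one replicate.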